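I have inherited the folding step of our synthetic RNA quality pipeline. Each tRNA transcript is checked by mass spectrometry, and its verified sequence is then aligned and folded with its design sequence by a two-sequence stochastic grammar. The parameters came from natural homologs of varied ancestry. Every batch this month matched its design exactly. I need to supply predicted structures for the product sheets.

My first move is to send every exact match to the single-sequence grammar. A transcript and its identical design offer no covariation, and using both is not necessarily harmless. A model fitted to diverged relatives may have learned that unchanged positions tend to be paired. Here nothing changes, so loops also attract pairs.

I expect the current setup to find about as many real pairs as folding alone, with positive predictive value (PPV) up to roughly ten points worse. That expectation rests on limited evidence, and the conservation explanation is unproven, so I will check our software.

With both grammars trained on the same structures, I will fold reference tRNAs alone and against copies of themselves. For each mode I will record sensitivity, which is correct pairs over reference pairs, and PPV, which is correct pairs over predicted pairs. Dividing sensitivity by PPV gives the calls made per reference pair. If duplication raises that number without improving sensitivity, it is padding the structures. The product sheets will carry the single-sequence predictions.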